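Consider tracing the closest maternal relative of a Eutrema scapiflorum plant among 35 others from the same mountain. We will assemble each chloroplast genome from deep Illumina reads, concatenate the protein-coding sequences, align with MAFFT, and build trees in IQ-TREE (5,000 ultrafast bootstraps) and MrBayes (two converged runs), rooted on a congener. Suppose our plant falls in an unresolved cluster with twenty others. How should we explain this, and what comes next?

Let's ask how many mutations we could expect to separate these plants. We have roughly 80 kb of chloroplast coding sequence, changing at something like one to a few substitutions per billion sites per year. That gives roughly one change per lineage every several thousand years or more. A mother, her offspring and very distant maternal cousins will usually be identical, and by keeping only coding sequence we have discarded the more variable regions.

Could poor assembly or tree searching explain the cluster instead? With deep reads and converged runs, that is unlikely. We can check directly by counting pairwise differences and inspecting the reads at variable sites. More bootstraps cannot supply missing mutations.

So we most likely have 21 plants sharing an identical or nearly identical coding haplotype. Assuming maternal plastid inheritance, this suggests a shared maternal lineage, but it neither makes them close family nor identifies a nearest relative. Next we should compare whole plastomes from the existing reads, including spacers, introns, indels and microsatellites, count the inverted repeat once, and draw a haplotype network. That may narrow the candidates, though ties will probably remain. To find a mother or sibling, we need nuclear SNP kinship analysis among plants with compatible plastid haplotypes.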